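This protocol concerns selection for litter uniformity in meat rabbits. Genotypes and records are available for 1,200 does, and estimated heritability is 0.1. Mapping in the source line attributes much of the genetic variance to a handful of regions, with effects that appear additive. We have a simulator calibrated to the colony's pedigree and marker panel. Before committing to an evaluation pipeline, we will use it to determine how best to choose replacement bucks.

Defaulting to GBLUP could sacrifice accuracy, because it gains almost nothing when variance is concentrated in a few regions. We will test it against random forests, which can exploit that concentration. Having only 1,200 weakly heritable records strengthens the case for doing so.

1. Generate additive traits with 50, 100 and 5,000 nested QTL, at heritabilities of 0.1 and 0.5, using nested groups of 1,200 and 5,000 does.
2. Compare the variance explained by the top regions with our mapping results to identify plausible scenarios. This judgement carries most weight, as forests can lead slightly near 50 QTL but deteriorate with more, whereas GBLUP is nearly indifferent.
3. Optimise forest leaf size and markers tried per split on an independent replicate.
4. Train both models on 20 identical datasets and predict the next generation.
5. Tabulate paired differences in correlation with true breeding values, with standard errors. Regress true on predicted values to detect compressed forest predictions.

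A benefit for major genes on a polygenic background is plausible but unconfirmed. We will simulate that mixture too before changing the pipeline.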